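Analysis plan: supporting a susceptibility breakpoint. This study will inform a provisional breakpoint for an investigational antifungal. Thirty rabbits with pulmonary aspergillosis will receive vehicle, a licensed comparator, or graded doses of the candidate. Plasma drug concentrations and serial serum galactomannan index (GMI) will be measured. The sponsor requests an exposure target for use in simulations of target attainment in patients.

Eligibility. No rabbit will be randomized or inoculated until its baseline results have been reviewed. Persistently high GMI can precede infection and imitate failure, tending to raise the target and lower the breakpoint. Baseline subtraction is unreliable, and late exclusion depletes groups.

Serum will therefore be assayed before catheter surgery and again within a day before inoculation. The cutoff, provisionally 0.5, will be checked against uninfected animals and fixed before enrollment. Rabbits confirmed positive on fresh serum will be replaced. Because prevalence is uncertain, the first batch's failure fraction p will set the expected screening total, 30/(1 − p).

Exclusions. Any baseline-positive rabbit dosed inadvertently will contribute pharmacokinetic data only. Exclusions will be decided blind, reported by group, and reversed in a sensitivity analysis. Positivity arising after inoculation will not justify exclusion.

Modeling. A linked pharmacokinetic-pharmacodynamic model will estimate exposure X, final GMI, and area under the GMI curve. Each response will be fitted as E = E0 − Emax × X^H/(X50^H + X^H), with untreated response E0, maximal reduction Emax, half-maximal exposure X50, and slope H. The simulations will use the exposure matching the comparator's effect at human exposures.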